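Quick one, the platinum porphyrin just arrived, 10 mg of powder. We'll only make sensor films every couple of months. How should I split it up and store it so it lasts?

Split it into ten 1 mg portions and keep them dry and dark at −20 °C, where the usual ones, PtTFPP and PtOEP, should last for years. Dispensing a solution is easier than weighing such small amounts.

1. In a fume hood under dim light, dissolve the lot in 10 mL of toluene. PtOEP can be slow to dissolve, so sonicate briefly and check that no crystals remain.
2. Use a glass syringe to put 1 mL into each of ten amber glass vials with PTFE-lined caps.
3. Dry under a gentle nitrogen stream, cap, and freeze in a sealed jar with desiccant.
4. Let each vial reach room temperature before opening, to avoid condensation.

Choose 4 mL vials so you can add the polymer solution directly. One portion suits about 100 mg of polystyrene in 1 to 2 mL of toluene.

If you have a balance that reads to 0.01 mg, it is also fine to keep the powder desiccated in its original vial and weigh some out each time.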